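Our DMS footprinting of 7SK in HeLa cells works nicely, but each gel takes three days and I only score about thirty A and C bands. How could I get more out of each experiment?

I'd switch to targeted DMS-MaPseq, which reads methylations as mutations. You keep your cell treatment and get nearly every A and C between the primers, with dozens of samples per sequencing run.

- Start with your current dose and one roughly two to three times higher, aiming for a few percent mutation at reactive bases. Include untreated cells and two or three replicates.
- Reverse transcribe about 1 µg of DNase-treated RNA with TGIRT-III or Induro and a 7SK primer, since these enzymes read through the methylations.
- Amplify nearly all of the roughly 330 nucleotides in one amplicon, using about 15 to 20 cycles, and sequence with paired 250-base reads. Bases under the primers are lost.
- Aim for at least 10,000 reads per sample and analyse with SEISMIC-RNA or ShapeMapper 2. With 100,000 or more, you can try clustering reads into alternative folds, which is valuable for 7SK.

Try leftover RNA first, so your thirty bands validate the method. Outsourced amplicon sequencing often takes a week or two, but little bench time.

If sequencing is impractical, fluorescent primers and a capillary electrophoresis service can give about 300 nucleotides per run, analysed in QuShape. To stay with gels, space three or four primers along the RNA, stagger two loadings, and use a phosphor screen to shorten exposure if you're using film.

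On your existing gels, also score any G or U bands reproducibly above the untreated lane, keeping them out of folding restraints. They can change with protein binding, and a reactive U may mark a pseudouridine. That link doesn't hold everywhere, so check it by CMCT mapping.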